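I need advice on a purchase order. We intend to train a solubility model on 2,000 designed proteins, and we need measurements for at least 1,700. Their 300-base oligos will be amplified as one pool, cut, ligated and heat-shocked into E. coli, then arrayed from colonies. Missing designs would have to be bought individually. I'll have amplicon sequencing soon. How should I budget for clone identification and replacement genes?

The usual budget comes from simulating picks on amplicon counts, which misses the skew that cloning adds. It can overstate your haul by roughly 200 to nearly 1,000 of your 2,000 designs, so your replacement bill could be much larger than planned.

Pay first for sequencing the transformants. Scrape colonies well in excess of any affordable pick number, holding back plates from the same transformation. Sequence their plasmids and the amplicon with minimal amplification, and compare at equal depth.

For each candidate pick number n, simulate the distinct correct designs recovered, R, using colony frequencies. Undetected designs contribute nothing, and erroneous or mixed clones are wasted picks. Your cost is n times the price per identified clone, plus any shortfall, 1,700 − R, times the price per gene. Leave some contingency, since reads also reflect colony size and plasmid yield.

Expect the curve to flatten, because badly depleted designs rarely appear with more picks. If only the amplicon forecast reaches 1,700, try recloning from several fresh ligations and transformations, an unproven fix, and recheck. Write the order from the final colony forecast.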